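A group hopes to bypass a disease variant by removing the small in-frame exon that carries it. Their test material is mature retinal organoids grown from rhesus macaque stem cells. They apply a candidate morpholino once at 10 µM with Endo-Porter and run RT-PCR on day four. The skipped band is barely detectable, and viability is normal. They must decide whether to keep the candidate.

**1. Does this result justify dropping it?**

No. In mature retinal organoids, skipping can increase over weeks, so a useful oligo may look inactive on day four. Slow delivery and mRNA replacement, combined with a stable oligo in nondividing cells, are a plausible but unproven explanation.

**2. What experiment should decide the matter?**

They should keep 10 µM and compare one application with weekly applications for four weeks or more, recording medium changes. Each weekly harvest needs age-matched organoids given control oligo. Percent skipping is 100 × skipped / (skipped + full-length), confirmed by exon-specific qPCR. Rough expectations at a month are one third for a single application and upwards of half for repeats. Support for these figures is limited, and only the time course will show whether they apply to macaque tissue.

**3. If skipping is still rising but insufficient at the end, should they use 50 µM?**

They should first continue for longer or add doses, monitoring lactate dehydrogenase release. Concentrations from roughly 25 µM risk injuring the very cells they hope to rescue.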